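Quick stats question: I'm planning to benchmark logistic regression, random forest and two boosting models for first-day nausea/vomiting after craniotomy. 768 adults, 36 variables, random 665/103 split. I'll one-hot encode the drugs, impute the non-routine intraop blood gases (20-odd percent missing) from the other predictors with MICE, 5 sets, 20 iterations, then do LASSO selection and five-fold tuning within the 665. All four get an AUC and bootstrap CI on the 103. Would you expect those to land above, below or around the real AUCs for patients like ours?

If these AUCs later proved wrong despite clean tuning, I'd look first for something that crossed the split unnoticed. Imputation is the candidate, since running MICE on all 768 lets the test patients help shape the filled-in blood gases. But to inflate AUC appreciably, it would have to carry information about who vomited, and you're imputing from predictors only. What crosses is a slightly better estimate of how the predictors correlate, which I'd roughly put at under 0.01 of AUC. LASSO and tuning, which do see outcomes, stay within the 665.

Could imputation hide signal instead? Gases are probably drawn in longer or more difficult cases, so the estimates may be off for everyone else. That affects a fifth or so of the values in a few variables that are unlikely to dominate nausea prediction. Any loss would also apply to future patients imputed the same way, so the test AUC would report it fairly.

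That leaves the size of the test set. Assuming 25 to 40 events, I get a rough 95% interval of ±0.10, much larger than either imputation effect. That is scatter in either direction, though whichever model comes top will be slightly flattered by being picked.

I'd expect the four AUCs to land around the real values for patients like yours, with intervals probably too wide to rank the models. Fitting MICE on the 665 and applying it to the 103 is tidier, but should barely move the numbers.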